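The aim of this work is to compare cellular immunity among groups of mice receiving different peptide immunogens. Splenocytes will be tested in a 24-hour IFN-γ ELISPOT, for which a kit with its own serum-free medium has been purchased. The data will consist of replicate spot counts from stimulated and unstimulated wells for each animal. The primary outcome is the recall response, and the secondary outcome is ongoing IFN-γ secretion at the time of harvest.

Both outcomes will be interpreted only after a paired comparison of media. A proprietary formulation can stimulate cells from a single immunization group, or some of its members, imitating ongoing secretion while other groups remain clean. Subtraction can then discard cells that respond to both medium and peptide.

1. Every animal's cells will be divided between kit medium and protein-free RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin.
2. Each arm will include no-peptide, irrelevant-peptide and matching-peptide wells, using 400,000 cells and 20 µg/mL peptide. Spare cells will be frozen, and any retest will include both media.
3. Background and specific response, defined as matching-peptide minus no-peptide spots, will be tabulated by animal and medium.

Background that disappears in RPMI with recall preserved will be classified as medium-dependent, and RPMI data will be used for all groups. Loss of both will prompt viability and positive-control checks. Background in both media will be considered compatible with, but not proof of, activation in vivo. Evidence for this artifact is limited, and no correction factor will be applied.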